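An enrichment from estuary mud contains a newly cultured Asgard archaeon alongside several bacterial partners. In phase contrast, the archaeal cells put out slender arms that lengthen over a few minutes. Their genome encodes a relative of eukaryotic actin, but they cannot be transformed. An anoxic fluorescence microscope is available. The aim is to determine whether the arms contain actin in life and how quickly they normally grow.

Begin with how the image forms. Brightness requires a probe to enter the cell and bind its actin. Neither step is guaranteed by success in eukaryotes, so demonstrated labelling must decide. Original FastAct lights up Lokiarchaeum bodies and protrusions, whereas its relatives FastAct_X and SiR-actin scarcely do. Whether affinity or uptake explains this is unresolved.

It follows that the starting point is SPY650-FastAct, diluted 1:1,000 into culture for at least three hours, sealed anaerobically on uncoated glass and excited at 640 nm every 10–30 seconds. That choice rests on one species, so compare alternatives and keep the lowest dose revealing moving arms. Dark bacteria, dark unstained cells and dimming by swinholide A support specificity.

Next, a bound probe can disturb filaments. Write the observed speed as v(stained) = r × v(native). In Lokiarchaeum, r is tentatively about one half. Fluorescence alone cannot separate these two unknowns, so film an unstained aliquot by phase contrast. From body-aligned kymographs, calculate v = length change / time. Report the unstained value as native, and r = v(stained) / v(unstained) as the perturbation.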